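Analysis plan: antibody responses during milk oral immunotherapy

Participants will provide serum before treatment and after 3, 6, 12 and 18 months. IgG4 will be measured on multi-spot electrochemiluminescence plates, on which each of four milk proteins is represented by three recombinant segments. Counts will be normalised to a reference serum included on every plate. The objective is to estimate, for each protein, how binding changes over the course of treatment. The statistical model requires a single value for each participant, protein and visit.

Before choosing that value, we will plot segment trajectories and average the pairwise correlations of log counts across visits, calculated within participants. A segment that starts high and remains level would hold the maximum constant despite changes elsewhere. Checking whether the leading segment switches would not detect this.

Where that pattern appears, the endpoint will be (x₁ + x₂ + x₃)/3, the mean log count, with the dominant segment retained at every visit. Because the pattern is not established for these proteins, we will present the maximum and the individual segments alongside it.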